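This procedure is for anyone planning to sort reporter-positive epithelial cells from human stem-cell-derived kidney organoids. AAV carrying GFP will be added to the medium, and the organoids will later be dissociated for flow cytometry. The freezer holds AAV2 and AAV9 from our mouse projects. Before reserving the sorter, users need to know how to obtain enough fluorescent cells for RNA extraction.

1. Obtain a small lot of AAV6. At equal doses, it labels these organoids broadly by three days, whereas AAV2 labels them weakly and AAV9 gives no visible signal. Whether that reflects receptor use or partly the quality of the stocks, AAV6 is the vector to start with. This choice matters more than the handling details below.

2. Leave mature organoids whole, suspended singly in a low-adhesion 96-well plate. Cutting them up will not rescue a vector that fails on exposed cells. In monolayer outgrowths, AAV6 labels nearly every cell, AAV2 roughly a tenth and AAV9 hardly any, so the difference is not just a matter of penetration.

3. Count the cells in a spare organoid and add 100,000 vector genomes per cell to the medium. The volume of stock in microlitres is the cell number multiplied by 100,000, divided by the titre in genomes per microlitre. Treat this as a working dose rather than an optimum.

4. Keep untransduced organoids alongside. They show the autofluorescence against which you will set the GFP gate.

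5. At 72 hours, dissociate and measure GFP together with an epithelial marker and a viability dye. A bright organoid does not guarantee that the population you want is labelled. If position matters, section and co-stain a spare, since dissociation loses that information.

6. With a new differentiation protocol or another kind of culture, first run a few wells of AAV6 beside your current serotype, matching cassette and dose. The advantage comes from one protocol and may not transfer. Compare both with untransduced wells at 72 hours and about a week, before altering delivery.

7. Once AAV6 gives clearly more live, labelled target cells with no sign of harm, order the full batch and reserve the sorter.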